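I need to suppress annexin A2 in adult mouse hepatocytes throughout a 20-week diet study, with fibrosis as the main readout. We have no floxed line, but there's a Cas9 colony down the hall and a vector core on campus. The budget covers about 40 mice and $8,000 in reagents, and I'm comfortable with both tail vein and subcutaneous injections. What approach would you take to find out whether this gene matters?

I'd use the Cas9 mice with AAV8 carrying guides against Anxa2, since editing persists even as injured hepatocytes divide and lose vector.

1. Check the colony's background and Cas9 allele. Cre-dependent Cas9 needs TBG-Cre in the vector and gives the best hepatocyte specificity, while constitutive Cas9 needs only guides.

2. Screen three or four early coding exon guides in mouse cells. Package the best two separately, plus a control targeting a neutral locus. Get a quote first, as vectors may take half your budget.

3. Inject about 2 × 10¹¹ genomes per mouse by tail vein at eight weeks. Use four mice to confirm editing and protein loss after three weeks, testing isolated hepatocytes because other liver cells express abundant annexin A2.

4. Randomize the remaining 36 into three groups of 12, and start the diet two to three weeks after injection. Use a fibrogenic diet rich in fat, fructose and cholesterol, since ordinary high-fat diet produces little fibrosis.

5. Measure blinded Sirius Red area and hydroxyproline, and reconfirm target loss. Agreement between guides is your strongest evidence, though small effects could be missed. Blot S100A10 too, since annexin A2 stabilizes that protein and its loss may itself reduce fibrosis. Its effects in fatty liver vary, so if it falls, check an S100A10-only knockdown on your diet before crediting annexin A2 alone.

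If the colony is unsuitable, use AAV8 with a TBG-driven, microRNA-based shRNA in wild-type mice. Subcutaneous GalNAc-siRNA every two to four weeks is better for treating established disease, but screening and repeat dosing may stretch your budget.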